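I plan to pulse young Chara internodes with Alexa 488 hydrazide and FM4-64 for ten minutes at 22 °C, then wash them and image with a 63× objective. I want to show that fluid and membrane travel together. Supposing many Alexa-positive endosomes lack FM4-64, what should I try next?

Consider first that both probes must cross a dense layer. Such layers can slow molecules unequally, making the slower one's target seem absent. In thick fixed tissue sections, one enzyme cuts DNA well while a larger one struggles, possibly because it diffuses less readily.

Your layer is the cell wall, which probably delivers the dyes to the membrane at different times. Vesicles formed in between would carry one label, lowering the overlap and mimicking sorting.

Try pausing endocytosis while both dyes arrive. Chill the cells for ten minutes, then load 2 mM Alexa and 10 µM FM4-64 together for 45 minutes on ice. Wash cold and chase for about 40 minutes at room temperature, giving warm-loaded cells the same chase. If cold loading removes most of the mismatch, report it as a probable staining or detection effect.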